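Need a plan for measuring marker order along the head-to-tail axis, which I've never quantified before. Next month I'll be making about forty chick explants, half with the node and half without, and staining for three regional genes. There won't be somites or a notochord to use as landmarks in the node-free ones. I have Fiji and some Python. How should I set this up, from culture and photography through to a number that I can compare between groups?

I'd score each explant for correct gene order along an axis marked before culture, since defining it from the stains would be circular.

1. Pilot six explants, plus intact embryos to confirm the expected order. Then use one stage and cut size, with both groups in every batch. Before HH4, hindbrain markers may never appear.
2. If culturing on vitelline membrane, push the cut edges together and confine both groups with a close ring of spots burnt into the membrane (soldering iron, about 250°C). Otherwise the halves can fold back into the gap, reversing gene order mechanically. Check closure in the pilot.
3. Mark the front with DiI and the back with DiO. Photograph at cutting, every few hours if possible, and after fixing, because tissue can swing round and methanol strips these dyes. Nick one corner to preserve orientation.
4. Stain all three genes together, ideally by HCR with DAPI. Add CHORDIN to detect residual or regenerated node, and analyse positive node-free explants separately. Image each explant at fixed settings under a coded name.
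5. In Fiji, with the gene channels hidden, draw a segmented line from front to back, widen it to cover the tissue, and export each channel's background-subtracted profile.
6. In Python, scale length from 0 to 1 and find each gene's intensity-weighted mean position. Inspect split domains, whose mean can fall between patches.
7. Calculate Kendall's tau against the expected order, giving 1 for correct and -1 for reversed. Compare groups by permuting labels within batches.

Three genes allow only four scores without ties, so also report the percentage perfectly ordered (chance is one in six) and the spacing between domains. Count missing genes separately. If explants are too contorted for a line, use 3D centroids to ask whether the middle gene lies between the others, which tests order without polarity.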